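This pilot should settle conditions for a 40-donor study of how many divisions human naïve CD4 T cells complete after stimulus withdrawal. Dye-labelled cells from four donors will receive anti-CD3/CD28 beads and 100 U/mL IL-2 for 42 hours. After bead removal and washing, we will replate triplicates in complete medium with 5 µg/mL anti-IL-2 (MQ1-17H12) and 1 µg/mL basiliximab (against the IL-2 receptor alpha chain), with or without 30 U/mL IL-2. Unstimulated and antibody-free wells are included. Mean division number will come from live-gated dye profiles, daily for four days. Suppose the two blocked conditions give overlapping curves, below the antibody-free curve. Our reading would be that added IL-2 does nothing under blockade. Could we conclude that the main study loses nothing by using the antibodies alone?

Let's start with whether the blockade should cope with the added IL-2. Thirty units per mL is roughly 2 ng/mL, or 0.1 nM, against about 30 nM of neutralizing antibody, so very little should remain free. Overlapping curves would make sense, and the higher antibody-free curve would show that the assay can detect extra division. Four donors won't exclude a tiny difference, but each is compared with itself, so a large, consistent one should show.

Now, "loses nothing" covers more than those curves do. Mean division number from a live gate describes the cells that remain. If one condition lost half its cells evenly across generations, its profile would have exactly the same shape. And IL-2 supports survival as well as division, potentially at signal levels too low to keep cells cycling.

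Could any signal get through, though? The antibody excess makes me expect little, but basiliximab leaves the beta and gamma chains available, and whether antibody-bound IL-2 can still engage them depends on the epitope. Falling below the antibody-free curve shows inhibition without showing that it's complete. So I can't quite dismiss a survival effect, particularly in activated cells spending four days without their stimulus.

Would that matter if you only want division numbers? It could, because across 40 donors, those whose cells survive poorly might leave too few for reliable late profiles, just when you need to see the plateau. Your unstimulated wells don't address that, and percentage viability wouldn't settle it, since dead cells disintegrate and drop out of the denominator. You need absolute live counts, which you can get from the same wells.

So I wouldn't draw that conclusion from the overlap alone. Add counting beads to the pilot's daily samples and compare live-cell numbers between the blocked conditions within each donor. If those match too, with enough cells left on day four, use the antibodies alone in the main study.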